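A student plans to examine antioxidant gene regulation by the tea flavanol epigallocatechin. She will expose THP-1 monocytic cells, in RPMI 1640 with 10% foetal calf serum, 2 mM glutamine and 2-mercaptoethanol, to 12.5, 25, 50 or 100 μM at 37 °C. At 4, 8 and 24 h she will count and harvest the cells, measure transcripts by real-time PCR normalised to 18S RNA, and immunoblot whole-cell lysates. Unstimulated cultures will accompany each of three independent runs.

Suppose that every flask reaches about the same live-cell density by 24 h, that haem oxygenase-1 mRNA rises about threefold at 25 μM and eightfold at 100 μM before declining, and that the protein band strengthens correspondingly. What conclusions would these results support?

Let's start with what we have: the transcript rises with dose, then subsides, and the protein follows. Two different measurements agree, so a quirk of 18S normalisation is an unlikely explanation.

Haem oxygenase-1 responds to many stresses, so could we just be watching injured cells? For general toxicity to explain an eightfold rise, we would expect some cell loss or slowed growth, especially at 100 μM. Instead, every flask reaches about the same live density, and induction is already present at a quarter of that dose. Counts could miss subtle stress, but substantial injury is a poor fit.

We should also ask what the cells actually encounter. Epigallocatechin can oxidise in culture medium, producing hydrogen peroxide and quinones, and these could contribute to the signal, although the cells and serum remove some of them. That bears on how the treatment works, without undoing the observation that it induces the gene. Adding catalase would test the contribution of extracellular peroxide if she later pursues the mechanism.

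So we can conclude that epigallocatechin treatment produces a dose-dependent, transient rise in haem oxygenase-1 mRNA in THP-1 cells, about threefold at 25 μM and eightfold at 100 μM, with a corresponding increase in protein and no evident loss of live cells over 24 hours. That supports a regulated antioxidant-gene response under these culture conditions. Whether it runs through Nrf2, protects the cells or occurs at dietary concentrations would be a matter for further experiments.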